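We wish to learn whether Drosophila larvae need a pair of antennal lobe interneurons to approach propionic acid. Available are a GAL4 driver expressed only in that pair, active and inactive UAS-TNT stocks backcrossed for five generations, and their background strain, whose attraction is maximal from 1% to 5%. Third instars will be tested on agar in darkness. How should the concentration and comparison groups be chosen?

The familiar objection, that the driver also targets other cells, is answered by its restricted expression.

Less obvious is that the dose information describes animals lacking the experimental tool. Carrying a tool can itself cost some sensitivity, and a stimulus that is ample for an unmodified animal may be inadequate for a slightly impaired one. The shortfall is then mistaken for the effect of using the tool.

Here the tempting choice is 1%, with inactive TNT as the only reference. Any impairment peculiar to the active stock would be charged to the interneurons, overstating their contribution.

Such impairment seems to occur: the active UAS-TNT strain can show reduced attraction at 1% with no driver, even after backcrossing. The evidence is narrow, and neither leaky expression nor an insertion effect has been proved responsible, so the dose must be chosen with these particular stocks.

Prepare the driver with each TNT form, and each TNT line crossed to the background strain. Pilot the three controls over a concentration series, treating 5% as a candidate, and commit to the lowest dose at which all are robustly and similarly attracted. Then test the four genotypes together on about 20 plates of 50 larvae each. Analyse the preference indices by two-way ANOVA, with driver presence and TNT form as factors. Conclude that the pair is needed, at that concentration only, if post-hoc tests put the silenced group below both driver with inactive TNT and active TNT alone.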